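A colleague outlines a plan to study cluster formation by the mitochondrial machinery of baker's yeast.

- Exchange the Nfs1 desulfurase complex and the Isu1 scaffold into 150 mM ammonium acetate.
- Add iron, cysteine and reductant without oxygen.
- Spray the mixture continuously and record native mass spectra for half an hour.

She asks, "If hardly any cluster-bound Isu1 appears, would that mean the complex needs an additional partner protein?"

Review: That result alone would not show it, because your spray buffer also has to support the chemistry. Ammonium acetate inhibits IscS-driven cluster assembly on *E. coli* IscU. Whether it affects your yeast proteins at 150 mM is something to check before you blame a missing partner.

Run the reaction anaerobically in a cuvette and follow absorbance at 456 nm for about 25 minutes. Compare your acetate buffer, 200 mM ammonium formate, and 50 mM Tris with 150 mM NaCl. Measure the pH as 8.0 in each, and keep protein and reagent concentrations identical. Good assembly in Tris/NaCl would show that the proteins can work without anything added. Failure in all three would justify examining the preparation and its partners.

Once you have an active reaction, keep acetate if it matches Tris/NaCl. If formate clearly beats acetate, infuse in formate and check the MS trend against the optical curve. If both lag equally, react in Tris/NaCl and exchange timed samples into 250 mM ammonium acetate, pH 8, for spraying.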